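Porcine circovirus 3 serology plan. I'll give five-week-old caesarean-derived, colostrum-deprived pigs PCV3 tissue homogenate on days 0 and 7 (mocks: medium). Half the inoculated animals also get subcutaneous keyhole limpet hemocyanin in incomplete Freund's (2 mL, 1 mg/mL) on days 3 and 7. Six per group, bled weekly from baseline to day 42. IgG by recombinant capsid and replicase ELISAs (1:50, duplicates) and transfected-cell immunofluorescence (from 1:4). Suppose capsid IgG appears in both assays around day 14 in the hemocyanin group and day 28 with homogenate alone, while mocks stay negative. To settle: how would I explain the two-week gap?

The likeliest explanation is that immune stimulation by hemocyanin plus incomplete Freund's brought seroconversion forward. It could have helped prime the capsid response or increased the viral antigen available, and serology alone won't separate these routes.

Could the early signal just be antibody to hemocyanin, which the mocks never received? It would have to recognise an unrelated capsid both on the plate and in transfected cells, which is unlikely. Maternal antibody is effectively excluded by colostrum deprivation and the negative mocks. I'd therefore report earlier capsid-specific IgG with the combined treatment, giving the gap as roughly one to three weeks because the bleeds are weekly.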